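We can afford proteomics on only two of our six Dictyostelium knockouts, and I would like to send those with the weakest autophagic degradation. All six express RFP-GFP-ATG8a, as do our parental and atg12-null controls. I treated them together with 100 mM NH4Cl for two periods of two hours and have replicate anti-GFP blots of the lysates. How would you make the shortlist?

Rank the strains by RFP-GFP / (RFP-GFP + full-length reporter), using background-subtracted bands near 54 and 70 kDa, and send the two that score consistently lowest. Cleavage of this reporter can leave the fluorophores attached to each other, so the customary 27 kDa free GFP band may be absent even in parental cells. Ranking on it could mean spending your budget on noise. This behaviour is documented for just one construct and treatment, so first confirm that your 54 kDa band also binds anti-RFP and is reduced in the atg12 null.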